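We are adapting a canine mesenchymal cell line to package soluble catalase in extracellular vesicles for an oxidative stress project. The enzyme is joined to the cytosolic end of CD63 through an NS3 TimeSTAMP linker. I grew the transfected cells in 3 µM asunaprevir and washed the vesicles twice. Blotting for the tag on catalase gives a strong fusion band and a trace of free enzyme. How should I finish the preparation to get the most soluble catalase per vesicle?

Start a fresh batch with no asunaprevir at any stage, and keep this one as your uncleaved reference. Further washing or days of warming are unlikely to rescue it, because cleavage of this linker is effectively settled once vesicles are isolated. You probably do not need the drug for loading, as the linker seems to cut slowly enough for some catalase to be sorted while still anchored.

Collect medium about 48 hours after transfection, purify, and use or freeze immediately. Blot lysates and equal vesicle counts, including an unanchored catalase control. Free/(free + fusion) gives the cleaved fraction, but free enzyme per particle should decide which condition you keep. Confirm that it is enclosed by digesting with protease, with and without detergent.

If the yield is low, try a Synechocystis DnaB mini-intein linker carrying C1A and S155D. Assess catalase activity and delivery separately.

The evidence comes from Cre in human HEK293-derived cells, so your system could differ. Check by blotting an aliquot before and after 24 hours at 37 °C.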